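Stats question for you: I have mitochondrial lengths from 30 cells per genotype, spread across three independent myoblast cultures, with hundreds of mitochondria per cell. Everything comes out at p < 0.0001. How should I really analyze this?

Treat the culture as your experimental unit, so n is three per genotype. Mitochondria within a cell, and cells within a culture, are correlated, and counting them as independent produces tiny p values even for trivial differences.

The simplest defensible analysis goes like this:

- Log-transform the lengths, since they are usually strongly right-skewed.
- Average within each cell, then average the cells within each culture, so that mitochondria-rich cells don't dominate.
- Compare the culture means with a t test. Use a paired test if the genotypes were grown and imaged side by side in each experiment, and Welch's test otherwise.
- Back-transform the difference and its 95% confidence interval to report a fold change.

A mixed model is a good alternative, particularly if cell numbers are uneven. In R with lmerTest, use lmer(log(length) ~ genotype + (1|culture) + (1|cell), data = d), giving every culture and cell a unique ID. Add experiment as a blocking factor if the cultures were paired, and use Kenward-Roger degrees of freedom. Expect about two to four for genotype. If you get hundreds, check the model.

For the figure, make a SuperPlot, with cells as small dots colored by experiment and culture means as large symbols on top. Readers can then see whether the effect repeats. Give the numbers of cultures, cells and mitochondria in the legend, and say which you tested.

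Your p value will probably rise considerably and may exceed 0.05, which with three cultures doesn't show that there is no effect. If you need more precision, extra cultures will help far more than extra mitochondria. Use the variation you have seen to plan a fixed number, perhaps five or six per genotype with ten cells each, rather than adding until the result is significant. If each genotype comes from a single animal or clone, put that effort into independent isolates, since repeat cultures only show that those particular lines differ.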